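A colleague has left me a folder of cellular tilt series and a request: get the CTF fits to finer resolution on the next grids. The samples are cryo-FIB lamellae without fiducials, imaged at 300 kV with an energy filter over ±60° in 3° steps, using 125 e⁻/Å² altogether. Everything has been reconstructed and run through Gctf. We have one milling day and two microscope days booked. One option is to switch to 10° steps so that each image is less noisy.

First I should work out what the switch would buy. The number of images is 120/increment + 1, so we would go from 41 at about 3 e⁻/Å² to 13 at a little over 9. For untilted lamella images, increases across roughly this range raise the confidence score and leave the resolution limit about where it was. I could easily mistake that for progress.

The limit tracks how thick the lamella is at the imaged spot. The likely explanation is that its top and bottom sit at different defocus, so their outer rings fall out of step, and extra electrons cannot bring them back together. That makes the milling day the booking that matters most.

Before then, I need to find the view perpendicular to the lamella in every old series and write down its Gctf score and its resolution limit as two distinct quantities. Next I will measure each reconstruction's local thickness and graph the limit against it. Where the trend crosses the resolution my colleague needs, I have my milling target. Until the graph is ready, I will plan on no more than about 180 nm, which is a working figure for averaging and not a proven cutoff for fitting. On uneven lamellae, I will collect from the thinner parts.

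Afterwards I must remeasure thickness and see whether the limits actually improved. If I want to judge dose as well, I will compare only equally thick areas. These checks matter because the support is a correlation from a narrow range of samples, and it does not settle what happens at high tilts.

The increment stays at 3°. Going to 10° would be expected to hurt patch tracking, template matching and the final average. A target much smaller than a ribosome might favour finer steps, but I would decide that on alignment and averaging quality.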